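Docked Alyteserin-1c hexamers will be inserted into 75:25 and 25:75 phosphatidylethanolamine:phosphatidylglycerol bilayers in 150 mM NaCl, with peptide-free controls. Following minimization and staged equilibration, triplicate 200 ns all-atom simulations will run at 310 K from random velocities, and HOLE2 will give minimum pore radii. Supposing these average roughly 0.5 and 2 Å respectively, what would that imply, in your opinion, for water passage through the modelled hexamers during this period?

The hexamer in the 75:25 bilayer would be essentially closed to water, whereas the one in the phosphatidylglycerol-rich 25:75 bilayer would be wide enough for a narrow stream during these runs.

A water molecule has a radius of about 1.4 Å, and the minimum radius describes the bottleneck it must pass. At 0.5 Å, passage would require rare, large fluctuations. At 2 Å, water fits in roughly single file, although the actual flow depends on how polar the lining is.

Random starting velocities can affect when an individual pore opens, but these averages come from three independent runs per mixture. For one lucky trajectory to produce the 2 Å mean while two stayed near 0.5 Å, it would need a radius of about 5 Å, which would be obvious in the individual traces. Likewise, a 0.5 Å mean leaves no room for even one run that stayed at 2 Å. The design handles this adequately, and over 200 ns the result supports a water-accessible pore only in the more anionic membrane.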